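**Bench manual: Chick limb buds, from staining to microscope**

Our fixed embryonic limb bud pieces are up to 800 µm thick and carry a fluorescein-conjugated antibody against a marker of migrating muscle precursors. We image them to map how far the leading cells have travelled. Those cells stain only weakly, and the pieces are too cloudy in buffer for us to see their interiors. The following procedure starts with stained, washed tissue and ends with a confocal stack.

1. Check the fluorophore first, because it governs the medium. Fluorescein, like Alexa Fluor 488, is a xanthene and gives less light in iodinated contrast agents. Standard RIMS, at 80-88% iohexol, suits bright stains but could hide our leading cells.
2. Keep iohexol low, since dimming grows with the amount present. Prepare OPTIClear with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (each w/v), using HCl to reach pH 7-8. The last two ingredients help bring the refractive index to 1.47-1.48.
3. Record shallow cells in a surplus piece in buffer. You need this baseline because experience with the medium comes chiefly from human brain.
4. Rock that piece in three or more volumes at 37 °C for six hours to allow penetration, then mount it in the same fluid.
5. Repeat the exposure exactly and calculate (cell − background) after / (cell − background) before. Expect some loss even now. Confirm that the deepest cells are visible before processing the rest identically.
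6. Image promptly and store in PBS, as prolonged immersion weakens the label.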